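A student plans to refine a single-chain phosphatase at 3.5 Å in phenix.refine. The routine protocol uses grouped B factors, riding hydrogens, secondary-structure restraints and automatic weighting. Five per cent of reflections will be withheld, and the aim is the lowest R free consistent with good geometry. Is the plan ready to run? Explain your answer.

The protocol takes on trust a component that enlarges the model without enlarging its parameter count. Such components still influence the minimisation, so their benefit has to be demonstrated.

The component is the riding hydrogens. In another program, REFMAC5, they usually worsen R free by about half a point at worse than 3 Å. The recommended starting point there is to omit them, weight automatically, and apply homologue and jelly-body restraints in consecutive runs. Because the cause is unknown, a similar loss in phenix.refine is only a suspicion, but a single run would conceal it.

The plan needs one addition. The student should refine with and without hydrogens, holding the starting coordinates, withheld reflections and other settings constant, and compare R free and clashscore. A penalty should appear as a higher R free with hydrogens. If it does, they should be omitted unless the reduction in clashes is worth that price.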